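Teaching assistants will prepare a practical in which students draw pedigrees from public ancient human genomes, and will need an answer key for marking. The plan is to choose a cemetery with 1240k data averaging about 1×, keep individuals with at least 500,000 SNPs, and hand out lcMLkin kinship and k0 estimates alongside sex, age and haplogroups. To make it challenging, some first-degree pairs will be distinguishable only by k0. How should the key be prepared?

The pairs distinguishable only by k0 are where the key itself could be wrong. With such data, lcMLkin now and then puts a parent and child in the sibling cluster, although both pass the SNP filter and the remaining pairs behave well. The key would then lose a generation.

1. Impute each genome on its own with GLIMPSE and run ancIBD on every pair, so that you can see how sharing is arranged.
2. Plot segment number against total length, counting segments longer than 12 cM. Expect about one per autosome, covering nearly everything, for parent and child. Siblings have more, covering about three quarters.
3. For unclear pairs, plot BREADR mismatch rates in 1 Mb windows beside secure examples of similar coverage. This avoids imputation, and siblings should vary more than parent and child.
4. When both plots disagree with k0, draft the tree their way, then test it against age, sex, haplogroups and sharing with other relatives, since the revision must also earn its place.
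5. Give students the plots. Require a specific relationship where the evidence agrees, and elsewhere award full marks for "first-degree, type undetermined".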